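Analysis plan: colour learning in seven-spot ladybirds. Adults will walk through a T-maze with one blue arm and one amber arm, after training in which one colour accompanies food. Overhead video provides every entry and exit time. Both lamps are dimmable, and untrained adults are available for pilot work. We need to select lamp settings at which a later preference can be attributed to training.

The usual approach is to adjust the lamps until time in the arms is equal, but this can conceal two opposing biases. Ignoring switching, equal time requires pB × dB = pA × dA, where p is the fraction entering blue or amber and d is their mean stay. A lamp that holds animals twice as long at the match would receive only a third of first entries. This explanation is unproven, and colour biases in bees may not apply to ladybirds, so we will check directly.

1. We will fix first entry as the primary readout and 60 s as the trial length, for both calibration and testing. Any balance in time applies only to that window.
2. We will show each lamp alone and record the fraction of entrants that leave. Unequal fractions will warn that entry and time may disagree.
3. We will present both lamps at several intensity ratios, calculating the fraction entering blue first and (tB − tA)/(tB + tA), where t is time in each arm. Each will be fitted against log ratio. Our working ratio will be where the entry fraction is 0.5, and we will note where the time index is 0.
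4. Fresh adults will confirm the setting, with the 95% confidence interval for first entry required to lie within 0.40 to 0.60. We will separately plot the fraction in each arm every second, looking for curves that separate and then cross.
5. If the two balance points differ, further dimming will probably just exchange biases. We will change the colour pair or assess learning against measured control first entries and time courses.
6. Controls will receive the same light exposure as trained adults, since a few brief exposures alone can shift preference.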